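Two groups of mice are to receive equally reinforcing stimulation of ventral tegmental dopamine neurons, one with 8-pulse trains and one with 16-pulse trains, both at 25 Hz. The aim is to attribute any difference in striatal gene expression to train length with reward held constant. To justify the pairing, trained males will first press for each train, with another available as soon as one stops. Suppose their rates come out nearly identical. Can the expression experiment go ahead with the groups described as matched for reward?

Begin with how a press rate arises. It reflects both what a train offers and what the schedule demands. Inferring equal reward from equal rates requires a schedule on which changing the reward changes the rate.

Immediate re-arming fails that requirement here. Mice press similarly for 4, 8 and 16 pulses, possibly because they are already going about as fast as they can. Insert 1 s after each train during which presses earn nothing, and pressing remains high for 16, becomes intermediate for 8, and reaches floor for 4. The proposed match therefore rests on a test that can miss the difference.

Next, derive the measure. With train duration d and a lockout L timed from train offset, both in seconds, a mouse can earn at most 60/(d + L) trains per minute. Trains earned thus carry a cap set by the program. Use presses instead:

R = presses outside stimulation / (session time − stimulation time).

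Presses during the lockout count toward R. The cap also allows more short trains than long ones, so availability cannot explain greater pressing for 16 pulses.

Finally, define the gap at each lockout:

G(L) = R for 16 pulses − R for 8 pulses.

Laboratories differ in their results, so measure G yourself. Establish steady pressing with immediate re-arming, then test both lengths at L = 0 and L = 1 in every mouse, in counterbalanced order. If a gap opens or grows at L = 1, the original schedule was masking a difference. Use this pilot to adjust L. Alongside it, try random ratios averaging 5–10 presses, which separate frequencies in rats without being established for train length.

Run this calibration before collecting tissue. If the trains separate, drop the claim of matched reward and design the expression analysis around groups that differ in both train length and the pressing it can sustain.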